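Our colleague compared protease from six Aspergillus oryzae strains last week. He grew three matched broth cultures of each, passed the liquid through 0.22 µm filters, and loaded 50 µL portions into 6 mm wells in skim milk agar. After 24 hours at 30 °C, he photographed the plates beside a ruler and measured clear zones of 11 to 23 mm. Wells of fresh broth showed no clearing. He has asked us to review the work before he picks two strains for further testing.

Most people would measure the zones straight after incubation and compare the averages, and that is the right treatment for these plates.

There is reason to hesitate when A. oryzae is growing on the assay agar itself. Its mycelium can advance over the clearing and make a good producer look weak. Such plates benefit from three days of growth at 30 °C followed by seven days at 4 °C, when the colony stands still and digestion slowly continues. His samples, however, went through filters that remove hyphae and conidia. Nothing is growing out of the wells, so refrigeration would add a week without uncovering anything.

He can finish in the ordinary way.

1. He should confirm that all plates had the same agar recipe and depth, since both affect zone size. Loading volume and incubation time already match.
2. He should check in the photographs that agar far from the wells stayed opaque. The broth blanks already show that fresh medium does not cause clearing.
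3. He should measure each zone in two perpendicular directions and average the readings to obtain H. With a 6 mm well, the cleared width in millimeters is (H − 6)/2.
4. He should report the diameters and widths, with the mean and spread across each strain's three cultures. Strains whose values largely overlap should be treated as tied.
5. He should take the leading two forward to a quantitative protease assay at the pH and temperature of their intended use, including any strain that ties with them.

His conclusion should describe a rough ranking of activity in these broth cultures. Zone size also depends on how readily the enzymes diffuse, and the strains may rank differently in koji, where protease genes are regulated differently. Within those limits, his 24-hour readings stand and the plates need no repeating.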